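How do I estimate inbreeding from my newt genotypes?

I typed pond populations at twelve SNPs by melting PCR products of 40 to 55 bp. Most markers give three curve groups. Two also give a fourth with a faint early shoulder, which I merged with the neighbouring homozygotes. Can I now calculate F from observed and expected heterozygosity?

A heterozygote's melting shape depends on both alleles amplifying evenly. A variant beneath either primer, including its 5' end, can handicap one allele, making the curve resemble the other's homozygote. Your merging could thus hide heterozygotes and inflate F.

Rerun those samples first. If they remain odd, sequence roughly 500 bp from outside primers in odd, clearly heterozygous and homozygous newts. This checks the explanation, which has only modest support for 5' variants. Replace markers whose primer sites vary, then calculate F = 1 - Ho/He from the corrected observed and expected heterozygosities.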